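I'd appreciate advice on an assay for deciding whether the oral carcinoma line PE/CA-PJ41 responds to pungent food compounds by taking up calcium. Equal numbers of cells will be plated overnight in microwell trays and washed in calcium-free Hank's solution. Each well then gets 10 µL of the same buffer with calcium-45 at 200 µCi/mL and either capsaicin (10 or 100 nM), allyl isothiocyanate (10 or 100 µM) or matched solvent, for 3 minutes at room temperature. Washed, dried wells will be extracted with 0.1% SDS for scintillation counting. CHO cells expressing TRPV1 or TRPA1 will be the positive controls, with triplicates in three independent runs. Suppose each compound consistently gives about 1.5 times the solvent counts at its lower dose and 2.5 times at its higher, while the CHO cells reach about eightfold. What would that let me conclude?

Calcium-free buffer raises the question of whether there is enough calcium to take up. Each well receives 2 µCi, or about 4.4 million disintegrations per minute. At a typical specific activity of roughly 10 to 30 mCi per mg, the isotope stock itself supplies about 0.2 to 0.5 mM calcium, or 2 to 5 nmol per well. A few thousand cells accumulating around a femtomole each would take only a few picomoles. That gives thousands of counts per minute while using about 0.1% of the supply, so the tracer is ample. Three minutes also suits channels that open within seconds, although desensitisation and efflux make the result a net accumulation rather than an initial rate.

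Background could matter, since tracer retained on plastic or cell surfaces, together with basal entry, could rival that small uptake. However, solvent wells share this background, and adding the same amount to both conditions pulls their ratio towards one. If half the solvent counts were background, a measured 2.5-fold rise would really be fourfold. To mimic the response, two chemically unrelated compounds would each have to increase sticking in a dose-dependent way, one at only 10 nM, which is implausible. The eightfold CHO response also shows that the washing leaves a useful signal window.

Membrane injury could admit calcium too, but 100 nM capsaicin is far below membrane-disturbing concentrations. Allyl isothiocyanate at 100 µM reacts with thiols and is less selective, yet gross leakage within three minutes is unlikely and would hardly explain the response at 10 µM.

The results would support the conclusion that PE/CA-PJ41 cells respond to both compounds with dose-dependent calcium uptake under these conditions. A smaller response than in overexpressing CHO cells is expected. The pattern is consistent with functional TRPV1 and TRPA1, while assigning it to those channels would require selective antagonists or knockdown.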